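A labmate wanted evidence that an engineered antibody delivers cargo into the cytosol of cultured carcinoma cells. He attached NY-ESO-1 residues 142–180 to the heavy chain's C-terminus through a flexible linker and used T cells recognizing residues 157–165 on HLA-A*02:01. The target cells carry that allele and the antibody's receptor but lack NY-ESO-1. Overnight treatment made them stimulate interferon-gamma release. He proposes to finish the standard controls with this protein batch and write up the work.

The first thing to inspect in such a design is where the chain ends. When a fusion stops at the epitope's last residue, it can load surface MHC-I from the medium and activate T cells without being delivered. His epitope ends at residue 165 and his fragment at 180, leaving 15 native residues that must be removed before presentation. He also has 15 native residues upstream. The design that causes the artifact is absent, so he should proceed with the protein he has.

The usual checks will complete the work:

1. Treat cells with 0.2–1 µM fusion for 18 hours at 37 °C and, separately, for 3 hours at 4 °C. Wash them and add T cells. Only the warm treatment should produce a response.
2. Test the same fragment on an escape-deficient antibody at the same concentration. A background response shows that uptake alone is insufficient.
3. Apply the active fusion to cells that lack the receptor but carry HLA-A*02:01. These should also give background. The allele matters because cells without it would be negative regardless of delivery.
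4. Compare the parental targets with cells lacking the peptide transporter TAP. The knockout should substantially reduce presentation.
5. Inhibit the proteasome, ERAP1, and ER-to-Golgi transport in separate wells. Look for near-complete loss of activation, since partial inhibition suggests a mixture of routes. Dependence on ERAP1 can vary between epitopes.
6. Pulse minimal peptide onto cells under each inhibitor condition to confirm that they can still stimulate the T cells. Measure interferon-gamma throughout, because drug toxicity confounds lysis assays.

Guidance on the best flank lengths comes from one epitope on one antibody platform, so his fragment may not give the largest possible response. However, it already gives a usable one, which is all his question requires. If the controls behave as expected, he can report the response as evidence of cytosolic delivery.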